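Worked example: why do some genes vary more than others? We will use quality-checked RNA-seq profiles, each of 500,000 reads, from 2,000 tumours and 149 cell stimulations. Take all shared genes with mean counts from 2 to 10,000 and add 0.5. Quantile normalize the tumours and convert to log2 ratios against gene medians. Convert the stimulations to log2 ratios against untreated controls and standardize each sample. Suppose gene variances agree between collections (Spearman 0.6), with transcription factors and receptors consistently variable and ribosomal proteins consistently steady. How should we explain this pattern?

The obvious reading is that variability is an intrinsic property of each gene. Transcription factors and receptors respond to circumstances, ribosomal proteins are needed constantly, and two independent collections seem to confirm it.

However, counting noise could produce the same pattern. Poisson sampling alone gives a log2 variance of roughly 2 divided by the mean count. That is about 1 for a gene averaging 2 reads, 0.1 at 20 reads and 0.002 at 1,000 reads. A variance of 1 looks like typical twofold variation, even if true expression never changes.

With only 500,000 reads spread over more than ten thousand expressed genes, many genes fall in the noisy range. Transcription factors and receptors are often among them, whereas ribosomal protein transcripts are abundant. Because abundance rankings are broadly shared between collections, noise rankings will be shared too. Adding 0.5, taking ratios and normalizing samples do not remove this dependence, and having more samples only estimates the noise more precisely.

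Sampling noise could therefore generate both the correlation of 0.6 and the functional pattern. To isolate biology, estimate each gene's variation beyond Poisson noise from the raw counts, for example with a negative binomial model, and then compare collections and gene classes at matched abundance. Real differences may survive, but as it stands the result cannot be taken as evidence of intrinsic variability, since it may largely reflect how many reads each gene received.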